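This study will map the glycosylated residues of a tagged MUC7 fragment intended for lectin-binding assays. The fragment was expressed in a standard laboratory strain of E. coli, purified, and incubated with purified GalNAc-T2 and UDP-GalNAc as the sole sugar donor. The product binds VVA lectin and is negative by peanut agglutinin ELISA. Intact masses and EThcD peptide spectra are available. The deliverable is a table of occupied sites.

The usual first choice is a search for single GalNAc residues (Tn), and this plan adopts it.

That choice can fall short for protein made in COSMC-knockout cells. They lack a chaperone but retain the gene for the synthase C1GALT1, and may make traces of core 1 that peanut agglutinin misses. Findings differ among laboratories, so analysts should test such material by also searching Hex1HexNAc1. Our fragment received its sugars in a defined reaction containing neither core 1 synthase nor a galactose donor. It has no route to core 1.

The analysis will proceed as follows:

1. We will search with HexNAc (+203.0794 Da) as the only glycan, variable on serine and threonine.
2. We will set the modification limit high enough for full occupancy of each peptide.
3. We will assign positions from EThcD fragments and record unresolved positions as ambiguous.
4. We will compare the assignments with the GalNAc counts from the intact masses.
5. We will report glycoform proportions as approximate, because ionization efficiencies differ.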